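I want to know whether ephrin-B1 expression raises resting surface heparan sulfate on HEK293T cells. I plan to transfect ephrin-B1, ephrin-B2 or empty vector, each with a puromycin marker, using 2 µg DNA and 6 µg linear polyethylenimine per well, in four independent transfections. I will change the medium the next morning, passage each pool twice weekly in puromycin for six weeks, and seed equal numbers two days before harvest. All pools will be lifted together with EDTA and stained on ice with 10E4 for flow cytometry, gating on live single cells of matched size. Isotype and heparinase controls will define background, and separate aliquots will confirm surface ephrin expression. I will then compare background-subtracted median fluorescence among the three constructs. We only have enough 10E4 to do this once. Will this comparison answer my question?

Polyethylenimine deserves a look, because it is a polycation that binds heparan sulfate and carries it into the cell. Soon after transfection it could plausibly alter 10E4 staining. Your cells, though, will double about once a day for six weeks. Even thirty doublings dilute whatever survives the medium change a billionfold, and surface heparan sulfate is replaced over hours to a day or so. The chains you stain will have been made long after the reagent ceased to matter.

Could selection leave a more lasting mark? Transfection may favour cells rich in heparan sulfate, and each pool will descend from a subset of stable integrants. But the empty vector cells pass through the same delivery and selection, so any shared bias is in your baseline. Chance differences among founders will appear as scatter across the four independent transfections. Puromycin resistance can outlast expression of the gene of interest, but your surface ephrin stains will reveal that.

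At harvest, the main risks are stripping proteoglycans and mistaking cell condition for regulation. EDTA spares the core proteins that trypsin would cut, and ice suppresses internalisation. Equal seeding keeps density comparable, while your gates remove sticky dead cells and prevent larger cells from passing as more densely coated. Heparinase then establishes how much of the signal really depends on heparan sulfate.

The antibody does set the wording of your conclusion. Because 10E4 recognises an epitope containing N-sulfated glucosamine, brighter staining can reflect more chains, longer chains or altered sulfation. You should therefore describe the result as 10E4-reactive surface heparan sulfate, which is the usual meaning of this measurement.

Yes, this comparison should answer your question, and I would spend the antibody on it as planned, treating each transfection as one replicate. A consistent rise over empty vector would support an effect of sustained ephrin-B1 expression, with ephrin-B2 showing whether its relative shares that effect. I am confident in the design, although four replicates could leave a small change unresolved.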